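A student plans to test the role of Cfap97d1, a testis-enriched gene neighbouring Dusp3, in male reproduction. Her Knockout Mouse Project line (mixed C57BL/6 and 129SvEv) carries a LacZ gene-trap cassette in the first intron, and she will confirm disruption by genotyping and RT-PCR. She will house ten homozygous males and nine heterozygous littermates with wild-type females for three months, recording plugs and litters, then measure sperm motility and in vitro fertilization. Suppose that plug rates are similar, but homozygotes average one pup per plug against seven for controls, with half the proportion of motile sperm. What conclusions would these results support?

I first ask what the cassette does besides interrupting Cfap97d1. It produces β-galactosidase, adds regulatory sequences that could affect Dusp3, and carries linked DNA from the original stem cells. Reporter toxicity seems unlikely, since heterozygotes also carry it and sire normal-sized litters. A neighbouring gene or linked variant would have to cause a severe recessive sperm defect by itself. I cannot exclude that, but Dusp3 is a broadly expressed phosphatase, whereas the targeted gene is testis-enriched and belongs to a family associated with cilia and flagella. Loss of Cfap97d1 is much the simpler explanation, and littermate controls account for most of the mixed background.

The trap could also be bypassed by splicing. Her RT-PCR addresses this if it uses testis RNA and spans the insertion. Residual transcript would tend to soften the phenotype, so it would not explain away a strong defect.

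Then I consider the collection medium, pipetting, cooling and chamber surfaces, all of which can slow sperm. They would have to affect homozygotes far more than controls to halve the motile fraction. Mutant sperm might be more fragile, but that would itself be a defect, and the poor fertility occurs in natural matings without any sperm handling.

I would conclude that these results support a requirement for Cfap97d1 in normal male fertility and sperm motility. Homozygotes mate normally but are severely subfertile, producing about 86% fewer pups per plug, rather than being sterile. Impaired motility is a likely contributor, although it need not explain the entire loss. The IVF results will help show whether fertilization remains defective when passage through the female tract is bypassed. An independent allele or rescue would make the gene assignment definitive, but the planned study already supports this reading.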